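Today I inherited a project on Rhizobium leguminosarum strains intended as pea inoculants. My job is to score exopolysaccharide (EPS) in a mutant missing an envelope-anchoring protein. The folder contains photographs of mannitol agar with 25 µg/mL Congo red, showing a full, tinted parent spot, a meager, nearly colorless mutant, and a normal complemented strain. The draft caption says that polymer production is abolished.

I notice that this envelope mutant has only been photographed growing on dye. Congo red can be toxic to such cells at that concentration, so I may be looking at poor growth. The complemented strain doesn't reassure me, because a repaired envelope would also keep dye out.

I need survival numbers most, since spots can mask cell loss. I'll plate tenfold dilutions of each strain three times over, with and without Congo red, then divide the titer on dye by the plain titer. A much smaller quotient for the mutant than for the parent will indicate sensitivity.

For the polymer itself, I'll try separate plates of calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL. I'm borrowing from slim evidence in Myxococcus, so I'll trust each stain only if growth is similar and it separates my parent from an EPS-deficient strain.

If both stains weaken, I'll write "reduced EPS." If only survival drops, I'll report dye sensitivity with no EPS change detected. For now, my caption will just describe the spots.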